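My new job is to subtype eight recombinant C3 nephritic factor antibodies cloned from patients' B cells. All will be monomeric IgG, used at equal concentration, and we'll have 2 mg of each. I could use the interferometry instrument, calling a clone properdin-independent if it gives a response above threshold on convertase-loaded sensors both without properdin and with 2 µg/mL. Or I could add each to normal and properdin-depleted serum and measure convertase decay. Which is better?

Uneven expression would be most people's concern with clones, but equal concentrations take care of it.

The sensor option has a different weakness: it reduces the effect of a second protein to pass or fail, at one fairly small dose. Whenever the starting response is far above threshold, much of it can vanish without changing the verdict. Nor does remaining attached prove that a molecule still does its job.

Properdin is that second protein, and 2 µg/mL is less than the antibodies meet in circulation. Patient antibodies whose activity is inhibited by properdin, possibly through competition, usually still test positive by ELISA at that dose. I don't know that monoclonals on sensors will do the same, but a tight binder easily might. I would then count too many independent clones and overlook the inhibited ones.

I'll take the serum route, since residual binding can't establish independence. I'll assemble convertases on rabbit erythrocytes under C5 blockade, develop lysis in a second step, and compare each clone with control IgG in both sera. Independent clones should stabilize clearly in both, and inhibited ones mainly in depleted serum. Purified inhibited antibodies can show weak activity in normal serum, so I must compare magnitudes here too. The sensors can then supply a supporting titration, with zero, 0.5–4 µg/mL and higher properdin, calibrated against the functional assignments without borrowing IC50 limits from plasma ELISAs.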